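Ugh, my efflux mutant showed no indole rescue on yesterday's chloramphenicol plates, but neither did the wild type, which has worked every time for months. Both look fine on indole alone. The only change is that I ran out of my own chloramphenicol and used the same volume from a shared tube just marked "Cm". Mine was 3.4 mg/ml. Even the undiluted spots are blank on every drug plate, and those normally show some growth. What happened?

You most likely plated ten times too much chloramphenicol. A standard stock is 34 mg/ml, exactly ten times yours, and the other common ones, around 20 to 25 mg/ml, would still be a six- or sevenfold overdose. That would blank even the undiluted spots and swamp any indole rescue. Growth on indole alone shows that the cells were fine, and since the wild type failed too, these plates say nothing about your mutant.

Ask whoever made the tube, but for the repeat I'd weigh out your own. Dissolve 34 mg in 1 ml of ethanol, dilute it tenfold in ethanol, or your usual solvent, to get 3.4 mg/ml, and store it at minus 20. Add your normal volume once the agar has cooled to about 50 to 55°C. Spot both strains on no addition, indole alone, drug alone and drug plus indole, with the solvent matched throughout.

To confirm the explanation in the same run, pour an extra pair of plates, with and without indole, using a tenfold dilution of the shared tube. If the wild type looks as it usually does, you have your answer. If it grows more than usual, the tube is probably one of the weaker standard stocks. If it is still blank while your fresh stock works, the tube is stronger still or mislabelled, and I'd stop using it.

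If you have no powder and need to go ahead today, try the shared stock at one fifth, one tenth and one twentieth of your usual volume, topping up with solvent. Use the dose that reproduces your normal partial growth on drug alone. The efflux mutant may be more sensitive, so the lowest dose could be the informative one for it. Only interpret the mutant once wild-type rescue is back. If it still shows no rescue then, try a few indole concentrations, especially lower ones and each bagged separately, before calling the pump required, since losing a pump may shift the dose that protects.

When you do learn the shared tube's concentration, write it on the side, and mark yours clearly as dilute so that nobody makes the opposite mistake.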